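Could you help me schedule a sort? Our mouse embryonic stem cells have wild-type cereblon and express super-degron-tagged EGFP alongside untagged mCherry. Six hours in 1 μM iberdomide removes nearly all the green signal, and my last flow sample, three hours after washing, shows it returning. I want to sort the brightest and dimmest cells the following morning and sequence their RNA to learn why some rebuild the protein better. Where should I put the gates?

Lower the dose before setting gates. After 0.1–1 μM, EGFP rises at 3 h but drops again by 6 h, even with a second wash, so your dim cells could reflect continuing degradation. Treat with 10 nM for 6 h, which depletes almost as fast with wild-type cereblon. Measure background-subtracted EGFP/mCherry against washed vehicle controls at 0, 3, 6 and 24 h after washout. Expect roughly 70% of baseline by 3 h and about the same next morning. Once both later readings hold, set your gates on that culture.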